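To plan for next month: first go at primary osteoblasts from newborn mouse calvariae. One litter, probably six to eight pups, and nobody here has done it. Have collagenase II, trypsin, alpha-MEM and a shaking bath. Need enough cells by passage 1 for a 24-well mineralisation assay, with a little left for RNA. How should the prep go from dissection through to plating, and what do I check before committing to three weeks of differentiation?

I'll pool the litter and use sequential digestion, which should give 1 to 3 million cells by first passage. Using pups two to four days old, I'll dissect frontal and parietal bones into cold PBS, removing soft tissue and sutures to limit fibroblasts.

Digests go in 4 mL, shaking at 37°C. I'll discard the first two, 10 minutes in 0.25% trypsin and 15 minutes in fresh collagenase II (1 mg/mL in serum-free alpha-MEM). Then I'll collect three 20-minute collagenase digests into alpha-MEM with 10% FBS and antibiotics, strain at 70 µm, spin at 300 g for five minutes and seed two T75s. Leftover bone can go into explant culture as backup.

At 80% confluence, usually three to five days later, I'll seed 40,000 cells per well (about a million total) and lyse 200,000 for RNA. Once confluent, wells get 50 µg/mL fresh ascorbate and 5 mM beta-glycerophosphate every two to three days, with three left uninduced. Feeding must be gentle because the sheets peel.

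Before committing, I want over 90% viability, mostly polygonal cells and alkaline phosphatase staining in spare wells, strengthening by induction day seven. If it stays weak, I'll try another serum lot.

This month I need to confirm euthanasia approval and training, and order both supplements, the phosphatase stain and alizarin red.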